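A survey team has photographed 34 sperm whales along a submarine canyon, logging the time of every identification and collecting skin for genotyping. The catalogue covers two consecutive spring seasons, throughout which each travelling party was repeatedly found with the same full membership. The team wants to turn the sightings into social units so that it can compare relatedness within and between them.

Companions surface near each other, so their identifications fall close in time. Let I(t) equal 1 if a pair is identified within two hours in year t, and 0 otherwise. Chance meetings seldom recur, so link pairs whose sum across years reaches 2.

This sum never decreases. Over a decade, it can therefore unite merging units or frequently separated matrilines, making annual checks necessary. Here it has only two terms, and the parties stayed intact throughout both seasons. Take the connected sets as units and compare their relatedness as usual.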